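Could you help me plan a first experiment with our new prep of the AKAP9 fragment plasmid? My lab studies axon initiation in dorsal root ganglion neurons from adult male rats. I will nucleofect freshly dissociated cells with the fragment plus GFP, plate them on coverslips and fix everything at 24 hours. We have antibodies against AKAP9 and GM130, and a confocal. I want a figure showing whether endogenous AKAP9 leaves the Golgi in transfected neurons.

The fragment suits this job. It causes trouble when these neurons must stay alive for long recordings, because it reduces long-term viability and dying cells can be mistaken for ones that fail to start an axon. That is when I would turn first to CRISPR knockout. You are fixing at 24 hours and asking only where AKAP9 is, so nothing depends on later survival.

1. Split one cell preparation between fragment plus GFP and GFP alone. Make up the control with empty vector so that both receive equal DNA.
2. Plate both groups at the same density on identically coated coverslips, and keep them in the same medium.
3. Fix them together at 24 hours, using a fixative suited to your two antibodies.
4. Stain for AKAP9 and GM130. Make sure that the AKAP9 antibody recognizes a region outside the fragment, or it will detect the fragment as well as the endogenous protein. Include a coverslip without primary antibodies to assess background.
5. Choose intact, GFP-positive neurons without looking at the AKAP9 channel. Collect stacks through the Golgi with identical settings for both groups, avoiding saturation.
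6. With the file names coded, outline the Golgi from the GM130 signal. Measure mean AKAP9 intensity inside that outline and in nearby cytoplasm, subtract background from each, and divide the Golgi value by the cytoplasmic value.
7. Repeat with independent preparations, treating each animal as a replicate. Plot the ratios for the two conditions beside representative images.

Displacement will appear as reduced AKAP9 enrichment at a Golgi that you can still identify by GM130. Word the legend as a statement about localization at 24 hours, which is what this experiment measures. You have no need for guides or an extended survival series, so go ahead with the fragment and your planned fixation.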